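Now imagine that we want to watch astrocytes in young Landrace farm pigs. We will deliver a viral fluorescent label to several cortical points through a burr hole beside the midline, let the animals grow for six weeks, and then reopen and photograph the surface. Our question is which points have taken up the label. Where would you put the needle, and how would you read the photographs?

In young Yucatan minipigs, lateral sites end up under bone over such intervals, while medial sites stay visible. The evidence is limited, and whether farm pigs do the same is not established, so we must check our own animals. A dark point could simply be covered. Favour the midline side as a precaution, avoid the sagittal sinus and surface vessels, and map each point against those vessels. On reopening, find every point. If bone overlies one, widen the hole, resecure the window and look again before you call that injection a failure.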